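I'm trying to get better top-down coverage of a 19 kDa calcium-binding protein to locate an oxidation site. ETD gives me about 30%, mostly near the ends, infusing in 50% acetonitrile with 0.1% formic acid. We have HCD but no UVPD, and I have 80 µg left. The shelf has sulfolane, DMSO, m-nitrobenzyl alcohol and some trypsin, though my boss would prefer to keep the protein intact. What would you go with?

I'd add m-nitrobenzyl alcohol and repeat ETD on a higher charge state, with supplemental HCD if your instrument allows it. Coverage confined to the ends usually means that charge density is too low and the fragments stay stuck together, which is common with acidic calcium-binding proteins. First set aside 10 µg for a digest.

Your 80 µg is about 4 nmol, so 10 µg makes roughly 250 µL at 2 µM, enough for hours of nanospray. Desalt it if you see calcium or sodium adducts, adding EDTA beforehand for stubborn calcium. Start with 0.1% m-nitrobenzyl alcohol in your present solvent and increase towards 0.5% while watching the envelope. If the spray or signal suffers, try 1 to 2% sulfolane. Skip DMSO, which can oxidise methionine in acid and, at roughly 5 to 15% in a heated source, can lower charge even when the protein is already unfolded. Its effect on charge varies between setups, so if you ever try it, compare the envelope with and without it. A little in-source activation will strip additive adducts.

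Isolate the highest charge state that still has good intensity. At 20+, the oxidised form is only 0.8 m/z from the unmodified protein, so use a narrow window if signal permits. Try reaction times of about 3, 5 and 10 ms on a linear trap, since highly charged ions react quickly and overreaction leaves only short terminal fragments. Add supplemental HCD at around 10 to 15% normalised energy, and average for several minutes at high resolution. Then collect HCD alone at about 20, 25 and 30% on a middling charge state and combine the maps. You only need fragments that bracket the +16 Da shift, so check the methionines first. Fragments appearing both with and without the shift from a cleanly isolated precursor indicate more than one site.

If one session doesn't settle it, digest the reserved portion with trypsin at 1:20 for about four hours at 37 °C, with 1 mM EDTA because calcium binding can hinder cleavage. Keeping it short limits artificial oxidation, and your intact spectrum still shows your boss how much was there originally.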